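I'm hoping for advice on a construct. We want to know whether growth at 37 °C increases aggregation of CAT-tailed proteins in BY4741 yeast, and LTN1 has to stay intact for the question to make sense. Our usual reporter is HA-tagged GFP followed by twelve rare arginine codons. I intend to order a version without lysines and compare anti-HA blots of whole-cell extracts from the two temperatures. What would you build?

Build the whole lysine-free Protein A ribozyme reporter, and validate it before comparing temperatures. Your proposed GFP gains tails but shows no aggregates in plain extracts, which could leave you nothing to compare.

Put three HA copies before a ZZ domain, change each lysine to arginine with yeast-preferred codons, and keep lysines out of the junctions. Follow this with a self-cleaving hammerhead ribozyme and in-frame GFP, with no stop between them. This design gives tail and aggregate-position smears, on limited evidence from gel migration. The protein, stall trigger or tag number could explain the difference, so keep all three.

Spin lysates for five minutes at 1,000 g, since 16,000 g pellets aggregates. Boil in SDS and transfer the gel right up to the wells. Run lysine-containing and stop-before-stall versions alongside, in wild-type and rqc2Δ cells. Include your old reporter in ltn1Δ cells, and fix extraction or transfer if it shows no aggregates.

Ignore any sharp full-length fusion band. Commit to the reporter when it gives a smear near the wells that vanishes without RQC2.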